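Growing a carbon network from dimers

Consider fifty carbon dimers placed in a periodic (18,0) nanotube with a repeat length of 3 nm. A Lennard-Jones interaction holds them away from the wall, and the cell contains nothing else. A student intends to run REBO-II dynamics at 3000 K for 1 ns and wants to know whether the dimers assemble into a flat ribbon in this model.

The choice of parameters depends on what the guests are made of. When they are cyclic hydrocarbons, hydrogen attached to the carbon prevents full fusion on this timescale. Ribbon formation then requires a small, carefully limited increase in the attractive C–H exponent, from 1.4344 to 1.54 Å⁻¹.

Here both the dimers and the tube consist entirely of carbon. No C–H pair exists, so that exponent contributes nothing to any force, and scanning it would waste computer time. The published potential is the right choice.

The student should generate a few independent starting arrangements and run each as planned. For every product, two quantities are needed: the number of six-membered rings and the mean distance of the guest atoms from the plane that fits them best. The second separates flat networks from cages, which also contain hexagons. Carbon without hydrogen can form a flat, defective ribbon, so imperfect rings are no reason to edit the potential. Proceed with standard REBO-II and report both quantities for each run.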